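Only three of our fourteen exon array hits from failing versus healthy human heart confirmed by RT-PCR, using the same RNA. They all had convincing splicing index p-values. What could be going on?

Most likely, many of your hits are differences in gene expression masquerading as splicing. The splicing index assumes that every probeset tracks its gene proportionally. One stuck at background or saturation stays flat while the gene changes, giving a reproducible artifact with an excellent p-value.

These are the causes I'd check, in order:

1. Probesets are not responding to their gene. Require detection above background (DABG p < 0.05) in at least half of one group, and gene expression in both. Drop saturated or cross-hybridizing probesets, and distrust genes changing more than about twofold.

2. The RT-PCR is missing real events. Flanking primers cannot detect alternative first or last exons, and excess cycles distort ratios. Map each probeset to current transcripts, then use 25 to 30 cycles with capillary quantification for cassettes, or isoform-specific qPCR for transcript ends.

3. The exon and gene summaries are mismatched. If you used PLIER for exons and IterPLIER for genes, the gene changes tend to come out larger, so exons look skipped in up-regulated genes and included in down-regulated ones. Plot splicing index against gene log fold change, and if it slopes downward, rerun with RMA at both levels.

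4. The statistics are too permissive. With hundreds of thousands of probesets, small raw p-values are common. Use limma with an FDR below 0.05 and an absolute log2 splicing index above 0.5 to 1.

5. The groups differ in RNA quality or genotype. Failing explants and donor hearts are handled differently, so check for a 5' to 3' trend and include RIN and batch in the model. Mask probes overlapping common SNPs, especially if a few individuals drive a hit.

The quickest way to tell is to plot all fourteen genes, showing each sample's log2 probeset intensities in genomic order. A real cassette departs from otherwise parallel profiles. A probeset that stays flat while its neighbors shift suggests the first cause, whereas a convincing local change should send you back to the primers.

Then rerank, checking that your three confirmed events survive, and favor annotated alternative exons supported by multiple probes. Test those alongside a sample known to contain both isoforms. If confirmation remains poor, use paired-end RNA-seq with rMATS, since junction reads measure splicing directly.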